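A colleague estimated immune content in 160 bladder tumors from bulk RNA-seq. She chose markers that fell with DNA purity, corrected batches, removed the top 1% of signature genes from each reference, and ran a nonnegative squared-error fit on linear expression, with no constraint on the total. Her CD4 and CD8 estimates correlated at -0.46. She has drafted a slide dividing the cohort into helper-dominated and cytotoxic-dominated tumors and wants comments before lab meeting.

Find the most expressed remaining signature gene in each tumor, remove all of those genes from every tumor and the reference, and rerun the fit. Do this repeatedly until the CD4 and CD8 correlation is above -0.3, before classifying anything.

The two classes on the slide could be a product of the fitting. These references resemble each other, and a hugely expressed gene contributes so much squared error that their common signal goes to whichever accommodates it better. Her 1% trim looked only at purified cells, where the same gene may be unremarkable.

The revised slide should use the refitted values and show the discarded genes and both correlations. She should check that the loss is small and leaves discriminating markers. Pooling the subsets is appropriate only if those markers are used up or the anticorrelation remains.

The cutoff is a rule of thumb, and the new correlation is selected by the procedure, so it is no finding. CD4 and CD8 staining would test the estimates, and an inverse relationship confirmed that way should be retained.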